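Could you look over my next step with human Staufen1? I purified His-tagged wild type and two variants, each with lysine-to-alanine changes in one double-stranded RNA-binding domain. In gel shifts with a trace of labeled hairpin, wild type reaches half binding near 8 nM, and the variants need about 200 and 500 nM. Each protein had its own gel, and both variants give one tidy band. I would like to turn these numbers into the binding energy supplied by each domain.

First find out how much protein those tidy bands contain. Staufen1 self-associates, and disabling one domain in such a protein can produce a larger RNA complex even as binding weakens. A single band can be a multimer.

1. Repeat the titrations side by side, from subnanomolar to micromolar protein, with low and high wild-type lanes as markers. A slower mutant band is a warning, though removing lysines also changes charge.

2. Make the decisive measurement by gel filtration. Size each complex at three or more protein concentrations spanning its binding transition, and immunoblot the fractions. A stationary peak suggests a defined complex, while a climbing mass suggests multimerization.

3. Run the hairpin alone, since RNA can look oversized against protein standards, and each protein alone to see whether assembly needs RNA. Use light scattering if the subunit count remains unclear.

4. Where stoichiometries match, calculate ΔΔG = RT ln[Kd(mutant)/Kd(wild type)].

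If they differ, that ratio mixes lost RNA contacts with altered assembly. Report apparent Kd values with sizes, and cross-check the domain contributions using isolated domains verified to be monomeric.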